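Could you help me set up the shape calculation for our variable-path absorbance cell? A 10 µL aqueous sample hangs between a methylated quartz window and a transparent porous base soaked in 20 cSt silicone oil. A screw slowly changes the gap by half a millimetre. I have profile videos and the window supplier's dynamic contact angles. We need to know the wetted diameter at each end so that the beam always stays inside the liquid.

Start by treating the window's contact line as nearly fixed and the base's as free to slide. Oil can travel over the sample to the window, but methylation does not guarantee a continuous film there. Partial wetting leaves a ridge that pins. The window then accommodates the motion through its angle, which can sweep about twice the dry range without levelling off. Switching between the supplier's two angles would predict sliding that may never occur.

1. Extract radius and angle at each end from your videos. Look for a steady angle at the base and a sloping angle–gap loop at the window.
2. Dye the oil in a spare cell to confirm its arrival, since the ridge may be invisible.
3. Cycle a sessile drop's volume on a window before and after oil contact. A widened range indicates pinning.
4. Calculate shapes from the measured angles, and size the beam to clear the narrowest section, watching the shrinking base footprint.

Support for this picture comes from one coating and liquid, so let these checks decide for your quartz.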